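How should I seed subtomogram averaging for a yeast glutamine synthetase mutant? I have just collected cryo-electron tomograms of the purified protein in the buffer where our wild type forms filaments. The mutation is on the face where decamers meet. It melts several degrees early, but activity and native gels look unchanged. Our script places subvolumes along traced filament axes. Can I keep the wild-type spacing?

Check that there are axes to trace before choosing a spacing. A changed stacking face plus early melting suggests that you may have mostly loose decamers. Those can still catalyze, and gel bands cannot certify long filaments in ice. Begin by picking individual decamers throughout the volumes, in boxes 1.5–2 times their longest dimension, and average with no helical constraints. Seed along axes only where you actually see stacks. This advice extrapolates from limited imaging of a different enzyme, so compare wild-type tomograms at matching concentration and buffer.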